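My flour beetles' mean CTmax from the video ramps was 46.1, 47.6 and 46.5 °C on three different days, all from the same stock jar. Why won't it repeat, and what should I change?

The likeliest cause is that the beetles' actual temperature differs from the logged one by a different amount each day. Water level, circulation, rack position and room temperature can all do that. Put a fine thermocouple in a dummy vial among the animals, take CTmax from it, and keep the setup, start temperature and ramp identical, say 30 °C and 0.25 °C/min.

Next comes scoring. Changes in lighting, focus or condensation alter which small twitches get detected, and so shift the last movement. In a water bath, software can also mistake bubbles or debris for movement after coma, which might have inflated the 47.6. Score ten beetles per day by eye from your existing videos, blind to date. Do this first, as it needs no new run. If the gap disappears, lock the focus, exposure, lighting and detection threshold. Set that threshold from dead beetles filmed through a whole ramp, since a calibration at constant temperature may miss noise that develops as the water warms.

The beetles could also differ, since one jar contains mixed ages and sexes in changing flour. Collect pupae, sex them, and test adults at a set age, such as two weeks, with the same time off food and at the same time of day.

To separate rig from animals, run that standard cohort on three days with the probe in place. If the probe-based means agree while the bath-based ones wander, it was temperature. If both now agree, your tighter routine has dealt with it. A few tenths of a degree between days is normal, so spread every treatment across runs and include run as a block.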